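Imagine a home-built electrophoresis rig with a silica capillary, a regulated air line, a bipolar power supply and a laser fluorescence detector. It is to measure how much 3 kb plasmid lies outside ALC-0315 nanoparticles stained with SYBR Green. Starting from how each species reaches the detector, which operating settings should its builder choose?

Arrival time is distance divided by the sum of the pressure-driven, electroosmotic and electrophoretic velocities. Plasmid and particles have similar mobilities, and at +10 kV with 0.6 psi they arrive together, probably because their different streamlines leave their net speeds alike. A dynamic neutral coating suppresses the electroosmotic term, and −10 kV draws DNA toward the detector. At 0.6 psi, free DNA then arrives first. These patterns have only qualitative, single-plasmid support, and signal also depends on packaging. Therefore build for reversed polarity, and require correct spike recovery and matrix-matched calibration of intact and disrupted aliquots before quoting percentages.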